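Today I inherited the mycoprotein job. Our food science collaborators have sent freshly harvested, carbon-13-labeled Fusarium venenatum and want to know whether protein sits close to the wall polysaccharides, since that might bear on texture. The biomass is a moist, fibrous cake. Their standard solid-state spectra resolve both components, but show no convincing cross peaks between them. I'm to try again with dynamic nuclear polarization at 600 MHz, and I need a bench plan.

Above all, I must grind the biomass in the radical solution for 10–15 minutes. My instinct is to fold the liquid in gently and spare the fibers, but intact hyphae can remain completely unenhanced no matter how long they're mixed. The likely obstacle is the compact, partly water-repelling wall, which keeps the radical at a distance. Giving up a gain of about 30 would cost about 900 times as many scans, putting weak cross peaks out of reach.

I'll start by washing the cake thoroughly and recording a conventional reference spectrum. On the day, I'll dissolve AMUPol to 10 mM in a 60:30:10 volume mixture of d8-glycerol, D2O and H2O. About 5 mg of moist biomass goes into the mortar with 50 µL of that. Fresh cells might chemically reduce the radical, so I'll work cold and keep the full grinding time. Washing and chilling come before any thought of cutting it short.

Next I'll put roughly 3 mg of hydrated paste in a 3.2 mm sapphire rotor and take it down to about 100 K. Two carbon cross-polarization spectra, identical apart from the microwaves, give me ε = I(on)/I(off). I'll read both ε and the buildup time from the anomeric region, 99–105 ppm, because a big glycerol signal only tells me about the solvent.

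I'd be satisfied with something near 30 and 3–5 seconds. Neither those values nor the grinding time is established across fungi, so I'll adjust according to what this rotor shows. Low wall enhancement with sluggish buildup or bright solvent means I regrind. No enhancement anywhere means I examine the microwaves and whether the radical has survived.

Finally, I'll take a conventional spectrum of the ground material and overlay it on my reference, watching for shifted or broadened peaks. The long protein-polysaccharide experiment goes on the calendar after both checks.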